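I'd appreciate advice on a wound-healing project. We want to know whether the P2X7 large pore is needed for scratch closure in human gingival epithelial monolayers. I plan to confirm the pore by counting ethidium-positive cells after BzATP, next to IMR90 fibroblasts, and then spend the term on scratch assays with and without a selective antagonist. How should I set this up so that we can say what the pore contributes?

Your project assumes these cells form the pore, and the ethidium count cannot establish that. Corneal HCLE monolayers reach a fibroblast-like count, yet begin taking up ethidium later and show no detectable TO-PRO-3, a larger dye the pore should admit. Find out how gingival cells behave first.

1. Grow them as you will for scratching, with IMR90 alongside. Give each cell type separate ethidium and TO-PRO-3 wells.
2. For each dye, prepare vehicle, BzATP, and BzATP plus antagonist conditions.
3. Stimulate with 100 µM BzATP and image without interruption for 20 minutes at 37°C and 5% CO2.
4. Compare time to first uptake and percentage positive. Exclude shedding cells, whose TO-PRO-3 staining can misrepresent the attached layer.
5. Examine IMR90 first. Unless both dyes enter and the antagonist reduces their entry, troubleshoot.
6. Examine your cells. Antagonist-sensitive entry of both dyes supports a canonical pore. Do not credit P2X7 with uptake that the antagonist leaves unchanged.
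7. If only ethidium enters, extend or strengthen stimulation, keeping every control to catch nonspecific staining. This might uncover slow TO-PRO-3 entry. Neither outcome explains the mismatch, and continued darkness does not rule out scarce pores.
8. Repeat the test if you change culture conditions, such as letting the cells stratify.

Then run the scratches. Slower closure with antagonist would implicate P2X7, but blocking the receptor also blocks its ion channel, so singling out the pore would take further experiments.

Let the dyes decide whether to plan those. If both enter and are blocked, pursue the pore as a candidate mechanism. If TO-PRO-3 stays undetectable, describe the ethidium uptake and your conditions without ruling the pore in or out, and frame the project around the receptor's role in closure.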